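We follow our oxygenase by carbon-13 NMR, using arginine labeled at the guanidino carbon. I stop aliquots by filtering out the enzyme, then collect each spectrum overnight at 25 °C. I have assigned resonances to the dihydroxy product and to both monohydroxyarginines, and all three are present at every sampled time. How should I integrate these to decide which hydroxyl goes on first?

First find out whether the mixture changes inside the tube. Dihydroxyarginine can revert to monohydroxyarginine without enzyme, so an overnight spectrum may include isomers formed during acquisition. Prepare a fresh filtrate with an internal standard, start immediately and save the scans in short blocks. Keep the tube at room temperature and record it identically a day and a week later. Any resonance gaining intensity as the dihydroxy signal weakens has a nonenzymatic contribution, though the enzyme might also make it. Integrate the earliest blocks, then confirm the order by supplying each isomer as substrate.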